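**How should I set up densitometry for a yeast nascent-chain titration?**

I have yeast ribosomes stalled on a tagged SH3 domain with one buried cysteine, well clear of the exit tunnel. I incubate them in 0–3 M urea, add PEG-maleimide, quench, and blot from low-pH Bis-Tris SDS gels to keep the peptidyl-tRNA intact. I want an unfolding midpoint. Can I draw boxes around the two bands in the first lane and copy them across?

**Best answer:** Place them lane by lane. Even in SDS, peptidyl-tRNA can run faster after incubation at intermediate urea concentrations. A copied box would then miss signal in the middle of your titration and could distort the midpoint.

First run the series without PEG-maleimide to see where the unlabelled species sits. After incubation, treat part of each sample with RNase A and load it alongside. If the intact bands dip but the digests form a level row at the free-chain position, the shift depends on the tRNA. It should not be read as cleavage or unfolding. If the digests are uneven, look for incomplete digestion, proteolysis or a distorted gel.

Then take folding from intensities within the blot's linear range, using f = labelled/(labelled + unlabelled). The shift need not matter as long as those species stay resolved. Fit only below about 3 M unless you have verified that your ribosomes survive more.

The effect is documented for just one protein system, so let these controls establish its size and range in your yeast complexes.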